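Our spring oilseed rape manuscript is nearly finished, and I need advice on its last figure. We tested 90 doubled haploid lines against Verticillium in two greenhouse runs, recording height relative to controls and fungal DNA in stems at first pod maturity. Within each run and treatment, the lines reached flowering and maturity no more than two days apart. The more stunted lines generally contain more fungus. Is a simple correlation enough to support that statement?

Measurements like yours come from a fungus spreading through a plant that is itself still developing. Shoot invasion can depend on the onset of flowering, and height loss can also vary with developmental speed. Where early and late lines are compared, timing can therefore link the two traits, even if their loci differ. It can even make the least stunted lines the most colonised. One would then multiply each trait's correlation with control maturity time by the other's to estimate that indirect link.

Your lines flowered and matured within two days of each other, so there is practically no timing variation to account for. A simple correlation is enough.

Plot relative height against fungal DNA, with one point per line and one panel per run. Report Pearson's coefficient if the trend is roughly linear, or Spearman's if it is curved but consistently falling, and bootstrap lines for an interval. If both intervals lie below zero, state that greater stunting accompanied greater colonisation. Keep the claim to greenhouse conditions, since this stunting may not appear in the field.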